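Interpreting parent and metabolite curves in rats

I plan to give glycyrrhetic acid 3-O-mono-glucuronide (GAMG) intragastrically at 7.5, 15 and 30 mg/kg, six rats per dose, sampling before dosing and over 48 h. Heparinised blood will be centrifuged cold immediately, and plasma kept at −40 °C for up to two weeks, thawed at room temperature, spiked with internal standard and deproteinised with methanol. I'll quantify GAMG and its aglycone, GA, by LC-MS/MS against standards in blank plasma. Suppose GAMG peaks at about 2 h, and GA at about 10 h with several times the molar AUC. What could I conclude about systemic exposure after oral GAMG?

You could conclude that some GAMG is absorbed intact and early, but that systemic exposure is mainly to GA, which arrives later. The delay fits hydrolysis by bacterial β-glucuronidases in the lower gut followed by GA absorption, possibly prolonged by enterohepatic recycling. Because AUC also depends on clearance, the ratio describes relative exposure and does not give the fraction converted.

For the GA to have formed in the tubes, most of the GAMG would have to hydrolyse during storage or thawing. That is unlikely, since GAMG is an ether glucuronide, far more stable than an acyl glucuronide, and mammalian β-glucuronidase works poorly at plasma pH. GA is itself a robust triterpene, so cold separation, two weeks at −40 °C and a brief thaw should change neither much.

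The timing supports this. GA formed after sampling would be highest in the samples richest in GAMG, at 2 h. A much larger GA exposure peaking eight hours later, in identically handled samples, reflects conversion in the rat.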